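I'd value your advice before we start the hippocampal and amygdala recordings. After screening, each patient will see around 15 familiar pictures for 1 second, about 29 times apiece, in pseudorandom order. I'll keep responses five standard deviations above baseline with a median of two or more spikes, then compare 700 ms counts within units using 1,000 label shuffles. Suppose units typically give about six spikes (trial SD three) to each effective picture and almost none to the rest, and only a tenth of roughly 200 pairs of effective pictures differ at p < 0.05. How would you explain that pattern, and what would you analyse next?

I'd read that as largely all-or-none coding: a unit responds to a few pictures, and about equally strongly to each.

Could you simply lack power? With an SD of three and 29 trials, the standard error of a difference is about 0.8 spikes, so you'd detect a gap of roughly 2.2 spikes 80% of the time. If such gaps were common, far more pairs would differ. You have about 20 significant pairs against ten expected by chance, which suggests small differences or a few unequal pairs. Nor should selection force that similarity, since a two-spike cutoff leaves plenty of room for graded responses around six, and the other pictures evoke almost nothing.

Next I'd put intervals on the differences, resampling by unit and patient because pairs share data. I'd try decoding picture identity among effective pictures, using effective versus ineffective as a positive control, and compare latencies in case timing distinguishes them. Then I'd ask whether pictures sharing a neuron are ones the patient associates with each other.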